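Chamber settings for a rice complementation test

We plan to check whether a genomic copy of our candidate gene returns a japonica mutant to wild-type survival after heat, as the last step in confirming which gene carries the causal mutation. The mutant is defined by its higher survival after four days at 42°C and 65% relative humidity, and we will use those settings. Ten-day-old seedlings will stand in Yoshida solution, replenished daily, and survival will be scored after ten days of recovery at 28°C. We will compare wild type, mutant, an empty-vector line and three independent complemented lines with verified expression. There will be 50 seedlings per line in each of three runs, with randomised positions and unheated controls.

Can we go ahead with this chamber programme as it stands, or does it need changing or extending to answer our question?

Your mutant is defined by surviving four days at 42°C and 65% humidity, so those are the conditions under which the gene has to reverse the phenotype. That settles most of the chamber question.

It is true that the lines may not reach the same leaf temperature in the same air. At that humidity, a mutant that transpires more could stay cooler and survive for that reason. But this would be a way the mutation works, and restoring the right gene should reverse it too. Raising the humidity could erase the very phenotype you are trying to complement, and a second programme would tell you about mechanism without improving the identification of the gene. Daily replenishment makes it unlikely that a thirstier line simply runs dry, and randomised positions over three runs take care of hot spots and uneven airflow.

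The more interesting risk is that success here means dying more readily, and plants can do that for many reasons. Your complemented lines have been through tissue culture and carry an insertion and a selectable marker, any of which might weaken them. The empty-vector line, assuming the usual mutant background, shares that history and should still survive like the mutant. A damaging insertion or a culture-induced mutation could affect one line, but is very unlikely to explain the same result in three independent ones. General sickliness should show in the unheated controls, and using a genomic copy with verified expression makes both silencing and gross misexpression less of a worry.

Nor would I expect the scoring to mislead you. Ten days of recovery is normally enough to separate dead seedlings from scorched ones that regrow, and 50 per line in each run should resolve a clear survival difference. With wild type and mutant in every run, you will also see directly if a run was too mild or too harsh to be informative.

So yes, I am confident you can go ahead with the programme as it stands. If the three complemented lines fall back to about wild-type survival while the empty-vector line stays with the mutant, that is strong confirmation that you have the causal gene.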